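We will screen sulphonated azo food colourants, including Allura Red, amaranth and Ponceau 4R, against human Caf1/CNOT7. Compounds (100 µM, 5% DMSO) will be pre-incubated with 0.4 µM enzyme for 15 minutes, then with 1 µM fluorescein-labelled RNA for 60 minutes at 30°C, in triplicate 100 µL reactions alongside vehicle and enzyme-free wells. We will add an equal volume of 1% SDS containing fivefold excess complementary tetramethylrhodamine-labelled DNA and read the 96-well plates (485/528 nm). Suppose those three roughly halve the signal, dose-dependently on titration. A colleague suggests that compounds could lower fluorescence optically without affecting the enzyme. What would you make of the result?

Intact RNA anneals to the probe and is quenched, so inhibition lowers fluorescence, as would anything that absorbs the light. These red dyes absorb maximally at about 500–520 nm, with broad bands covering both excitation and emission.

After stopping, each is at 50 µM in a path of roughly 0.6 cm. With extinction coefficients of roughly 20,000–25,000 per molar per centimetre, absorbance will be around 0.5–0.7 at both wavelengths. That is ample to remove half the signal or more, and the loss would be dose-dependent. Vehicle wells contain no dye and enzyme-free wells are already quenched, so neither adequately corrects for it.

Run uninhibited reactions, stop them with SDS, and only then add each dye across the same titration. An equal drop would show that the effect is optical. Also resolve dye-treated reactions on a denaturing gel, where real inhibition would preserve longer RNA.

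Your colleague is probably right. Absorption alone can explain the whole result, so these colourants should not be reported as inhibitors unless the gel shows slower deadenylation.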